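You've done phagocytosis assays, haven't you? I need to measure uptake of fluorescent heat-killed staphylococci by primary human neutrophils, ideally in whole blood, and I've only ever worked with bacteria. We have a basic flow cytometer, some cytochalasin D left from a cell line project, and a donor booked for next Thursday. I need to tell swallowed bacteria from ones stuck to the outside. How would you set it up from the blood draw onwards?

I haven't done bench work myself, but I'd use a whole-blood assay with trypan blue to quench external bacteria. This assumes a FITC or similar green label, so check yours first.

- Draw into heparin, since EDTA and citrate remove cations needed for uptake. Keep the blood at room temperature and start within two hours. Its plasma supplies the opsonins.
- Dispense 100 µl per tube in duplicate for no bacteria, 37 °C uptake, an ice control and cytochalasin D. Pretreat the last with 10 to 20 µM for 30 minutes at 37 °C, matching DMSO and warming in the uptake tubes. Prechill the ice control.
- Vortex the bacteria thoroughly and add about four million per tube, roughly ten per neutrophil. Incubate with gentle shaking for 10 and 30 minutes, then stop with cold PBS on ice.
- Spin at 300 g for five minutes, lyse red cells in 2 ml ammonium chloride buffer for about ten minutes, and wash twice cold. Leave the cells unfixed, because fixation lets trypan blue in.
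- Gate granulocytes by scatter and collect 10,000. Read each tube, add trypan blue to about 1 mg/ml, and reread within a few minutes. It fluoresces red, so take care with antibody colours.

Report the percentage positive and median fluorescence after quenching. The ice and cytochalasin tubes should fall close to background. If only the cytochalasin tube stays bright, suspect the old stock, and if both do, suspect the quench. If nearly every neutrophil is positive at ten minutes, use fewer bacteria.

Before Thursday, confirm that trypan blue quenches your bacteria alone. If it doesn't, biotinylate them beforehand and stain the external ones with fluorescent streptavidin on ice, or buy pHrodo S. aureus particles, which brighten in acidic phagosomes. Also confirm that donor consent and local blood-handling approval cover running unfixed samples on your cytometer.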